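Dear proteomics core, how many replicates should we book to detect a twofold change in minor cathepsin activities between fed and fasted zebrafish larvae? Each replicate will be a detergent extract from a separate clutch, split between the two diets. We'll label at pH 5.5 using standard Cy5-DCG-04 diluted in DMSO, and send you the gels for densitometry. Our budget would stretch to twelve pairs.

Variation between clutches is the customary concern, and splitting each one between diets already handles it.

We can't give a number yet, because the assay applies a probe made for intact cells to a homogenate. A reagent that depends on the cell to remove its permeability group may keep that group in an extract and label unintended proteins. This produces a bias that replication cannot average out.

Standard Cy5-DCG-04 has such a group, an ethyl ester. In malaria parasite extracts with scarce targets, most of its bands can be nonspecific, probably because the free carboxylate is needed for good positioning in the active site. For zebrafish, this is only a suspicion. If it holds, steady background beneath a cathepsin band would shrink the apparent change, and even twelve pairs might wrongly suggest that fasting does little.

Please book a pilot with hydrolysed probe first. Make the free acid by mixing 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH, and waiting one hour. The mixture contains 10 mM NaOH and 10% DMSO, and should be used at once. Label equal portions of one extract with 1 µM acid or ester, each with and without 10 µM E-64 added 30 minutes earlier. The acid should retain the E-64-sensitive bands with less background. Take whichever form gives the better ratio into three trial pairs, and we'll calculate the replicate number from the variation in their competed signal.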